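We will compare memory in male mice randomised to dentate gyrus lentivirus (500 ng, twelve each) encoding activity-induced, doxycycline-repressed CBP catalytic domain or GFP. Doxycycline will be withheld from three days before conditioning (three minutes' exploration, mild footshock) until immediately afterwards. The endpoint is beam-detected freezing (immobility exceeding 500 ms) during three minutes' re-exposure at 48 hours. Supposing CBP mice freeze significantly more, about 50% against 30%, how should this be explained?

Freezing reports memory only if the groups would otherwise move similarly, so we should consider whether CBP mice might simply be less mobile. To explain the result, that would have to add about 36 seconds of immobility to a three-minute test. Mice exploring a new chamber ordinarily freeze very little, and the construct is induced in only a sparse population of active dentate cells during a limited window, which is an unlikely way to produce so large a motor effect. Surgery, viral dose and doxycycline schedule are shared by the randomised groups. The beams also record the three minutes before the shock, where any pre-existing difference of that size would be obvious.

Withdrawing doxycycline permits expression in cells active around conditioning, and restoring it shuts down further induction. The extra acetyltransferase activity is therefore present as the memory forms and consolidates. We will read 50% against 30% as stronger contextual fear memory at 48 hours, caused by expressing the CBP catalytic domain in dentate neurons active around the time of learning.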